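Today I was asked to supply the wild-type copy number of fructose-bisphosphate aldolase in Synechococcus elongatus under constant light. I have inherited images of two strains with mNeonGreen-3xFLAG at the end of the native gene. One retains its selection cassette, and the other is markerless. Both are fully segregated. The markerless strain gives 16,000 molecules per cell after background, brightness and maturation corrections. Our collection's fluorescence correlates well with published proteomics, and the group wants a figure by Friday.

The biggest issue is that I have counted one strain and am being asked about another. With this organism and tag, I should expect the fusion to be about half as abundant as the untagged protein. Being a central enzyme will not protect aldolase. The optical corrections cannot account for a real shortage, and our correlation would look just as good if every fusion were halved.

First, I will use only the markerless strain, since strains retaining a cassette tend to be brighter. I will confirm normal cell shape and localization. Aldolase is not Sec-exported, so that exclusion does not apply.

Second, I will divide the count by r, the tagged-to-wild-type abundance ratio. Having no measurement, I will take 0.5, which gives 16,000 / 0.5 = 32,000.

Third, I need honest uncertainty around that higher figure. A multiplier of roughly one and a half to two and a half is plausible, but the evidence is slim, so I must allow a wider range that includes no loss. I will not claim that the fusion is degraded, because the mechanism is unsettled.

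Fourth, if we publish the number, I will measure r. I will grow four tagged and four wild-type cultures together and compare whole-cell lysates by mass spectrometry, using aldolase peptides present in both.

Fifth, I will normalize to the bulk proteome and inspect any binding partners separately. They can drop along with a tagged protein, so unchanged stoichiometry would prove little.

Finally, I will run a western blot for free fluorophore, which would inflate my starting count. I will also look for absolute measurements from untagged cells grown in similar light, and check whether my estimate divided by theirs is near one.

On Friday I will report about 32,000 copies per wild-type cell, provisionally, with the measured 16,000 and the assumed ratio beside it.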